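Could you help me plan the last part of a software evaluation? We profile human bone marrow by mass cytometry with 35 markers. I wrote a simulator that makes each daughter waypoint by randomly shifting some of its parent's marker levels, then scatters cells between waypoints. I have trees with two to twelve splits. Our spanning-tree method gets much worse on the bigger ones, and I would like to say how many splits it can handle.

Before quoting a limit, find out whether your simulated cells still trace the intended tree. Random shifts can carry a daughter branch back towards an earlier population, just as in Splatter's paths mode for RNA counts. Every added split offers more opportunities. A single false bridge can rewire a spanning tree, whereas other methods may suffer much less.

I would begin with a nearest-neighbour graph on all 35 transformed markers. Work out what fraction of its edges bridge branches lacking a shared branchpoint, and do the same in each reduced space. Bridges present everywhere come from your generator, while those unique to one embedding come from the reduction. This is an informal diagnostic, so compare it with plots coloured by true branch.

Then graph bridging against split count, and accuracy against bridging within each count. Keep the levels where bridges are scarce for your headline comparison, and show the others separately.

Lastly, repeat with a differently built generator, checking its separation too and fixing cells per branch. Attribute the decline to complexity only if it persists on cleanly separated trees from both.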